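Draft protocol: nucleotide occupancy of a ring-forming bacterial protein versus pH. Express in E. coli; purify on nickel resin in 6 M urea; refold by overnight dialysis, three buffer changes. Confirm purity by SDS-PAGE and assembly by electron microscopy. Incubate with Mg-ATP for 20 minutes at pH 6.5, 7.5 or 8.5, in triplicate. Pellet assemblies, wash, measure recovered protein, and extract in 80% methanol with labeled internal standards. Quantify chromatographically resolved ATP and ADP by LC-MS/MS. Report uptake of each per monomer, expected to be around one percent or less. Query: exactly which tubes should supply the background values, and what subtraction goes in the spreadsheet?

At one percent occupancy, a nanomole of monomer yields only ten picomoles of nucleotide, so small backgrounds matter. Chromatographic separation deals with ATP fragmenting into ADP in the source, and labeled standards correct for recovery and ion suppression. Residual incubation ATP, including its contaminating ADP, calls for a tube containing Mg-ATP without protein.

That blank alone assumes the protein starts empty. Urea and dialysis make this seem safe, but 6 M urea does not fully unfold every stable oligomer, and nucleotide from E. coli could persist in a small protected fraction. Neither SDS-PAGE nor microscopy would reveal it. Even 99 percent removal from initially filled sites would leave as much as the expected signal. Retention is not certain, but it is plausible enough that inherited nucleotide, especially ADP, could be mistaken for uptake.

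Two background sets are therefore needed, each in triplicate at every pH and carried through the same incubation, pelleting, washes and extraction. One contains the same batch of refolded protein with magnesium but no added ATP. The other contains Mg-ATP without protein. The latter cannot mimic liquid trapped in a pellet, so the result still assumes effective washing.

For ATP and ADP separately, the spreadsheet should first convert signals to picomoles, with the ordinary extraction blank removed from every value. Let S be the complete reaction, B the mean of the tubes without protein, and P the protein without ATP. Let M and N be the picomoles of monomer recovered in S and P, respectively. Net uptake per monomer is then (S − B)/M − mean(P/N), multiplied by 100 for percent, with errors propagated and negative values retained. The protein without ATP supplies the essential starting occupancy, which should be reported beside the net change.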